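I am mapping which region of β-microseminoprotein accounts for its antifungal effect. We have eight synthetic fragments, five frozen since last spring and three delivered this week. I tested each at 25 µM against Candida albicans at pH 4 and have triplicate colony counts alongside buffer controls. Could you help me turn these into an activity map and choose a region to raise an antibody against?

Retest the fragments with EDTA before drawing the map, because your ranking may partly reflect freezer history. Stored fragments can stop killing, probably through binding trace calcium, even when none is added to the buffer. You could therefore overlook the very region you want.

1. Run each fragment alone and premixed with 25 µM EDTA, alongside buffer and EDTA-only controls. Use replicates of about 10,000 cells in low-salt pH 4 buffer for four hours at 37°C.
2. Include a known active peptide with EDTA.
3. Build the map from 100 × (1 − colonies with fragment and EDTA / colonies with EDTA alone). Report activity without chelator separately.
4. Repeat negatives with 50 µM EDTA and its own control.
5. Obtain fresh material before excluding a region whose old fragment still fails, since chelation cannot reverse degradation.

Nobody knows how complete recovery is, and fragments do differ in potency. Settle close rankings with fresh preparations of those sequences, and then choose your antibody target.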